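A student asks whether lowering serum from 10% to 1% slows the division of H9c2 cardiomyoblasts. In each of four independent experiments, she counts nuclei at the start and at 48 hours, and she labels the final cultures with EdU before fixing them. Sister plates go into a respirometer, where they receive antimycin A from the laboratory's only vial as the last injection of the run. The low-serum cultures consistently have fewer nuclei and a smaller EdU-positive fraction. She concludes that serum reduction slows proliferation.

**1. When does relying on one vial of antimycin undermine a conclusion about growth?**

It does so when cells grow in the drug, especially at tens of micromolar, and their arrest is attributed to complex III. Antimycin is a mixture made by fermentation, and one lot may stop division while others cause similar oxidative stress with little effect on growth. Repeats from the same vial cannot reveal this, so such a claim calls for about three lots tested side by side.

**2. Could that explain this student's growth data?**

It could not, because the cells she counted and labeled never met antimycin. The drug went only into sister plates, at the end, to define nonmitochondrial oxygen consumption. Buying more lots would tell her nothing about the difference in proliferation.

**3. How should she finish the analysis?**

She should compute log2(48-hour count/starting count) for each condition and compare the values, paired by experiment. She should treat the EdU fractions likewise and give confidence intervals for both. Fewer doublings together with less DNA synthesis support her conclusion as it stands.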